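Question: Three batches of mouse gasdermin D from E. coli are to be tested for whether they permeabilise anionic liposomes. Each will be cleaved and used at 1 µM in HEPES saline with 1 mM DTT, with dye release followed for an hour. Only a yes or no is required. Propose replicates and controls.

Model answer: One additive greatly exceeds the protein and is never varied, so its minor reactions could mask activity. Cholesteryl hemisuccinate, for example, can hold a channel in blocked states, probably by competing with its ligand. DTT might similarly make a good batch fail.

That concern, however, belongs to nanomolar gasdermin D, where reductants can deplete membrane-bound spots. Evidence there is mixed, so one omits reductant and checks density against a 1 mM sample before sizing. This assay uses micromolar protein, which routinely causes leakage in reducing buffers.

Keep the buffer and run each batch in triplicate, with uncleaved protein, caspase alone and detergent lysis as controls. Pass batches showing cleavage-dependent release at 1 µM.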